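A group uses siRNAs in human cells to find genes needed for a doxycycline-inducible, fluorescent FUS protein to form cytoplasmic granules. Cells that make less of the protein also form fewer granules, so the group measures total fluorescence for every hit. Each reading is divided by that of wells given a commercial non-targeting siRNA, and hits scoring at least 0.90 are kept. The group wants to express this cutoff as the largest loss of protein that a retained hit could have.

Measure the non-targeting siRNA against untreated cells and an unrelated control before interpreting the cutoff. The reason follows from how each reading arises.

Let U be the background-subtracted fluorescence of induced, untreated cells. A hit leaves a fraction h of this, giving hU. The control is also a silencing reagent, and a single accidental match to a gene supporting expression could lower its signal. Write that signal as cU.

The score is therefore R = hU/(cU) = h/c. With tolerance t, a hit passes when R ≥ 1 − t, which means h ≥ c(1 − t). Hence:

Largest accepted loss = 1 − c(1 − t).

Reading the cutoff as a 10% loss assumes c = 1. If c were 0.75, the limit would be 32.5%, and a hit scoring exactly 1 would have lost a quarter of its protein. Replicating R cannot separate h from c, so c needs its own measurement.

1. Search both control strands for 19-nucleotide matches to human transcripts, preferring none. Shorter seed matches also matter for siRNAs, so a clean search is insufficient.
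2. Plate untreated cells and both controls together, inducing them identically.
3. Estimate each control's c, with a confidence interval from independent experiments. Record per-cell intensity, since percent positive can conceal dimming.
4. If all agree well within t, keep the scores. If one control alone is low, replace it. If both are equally low, suspect the treatment generally and retain dose-matched controls.
5. For a biased control, calculate h = cR provisionally. Retest retained hits for fluorescence and granules against a validated control.
6. Titrate doxycycline to find what expression loss alone reduces granules, and set t below it.
7. Confirm hits with non-overlapping siRNAs, rank them by remaining expression change, and check that they pass against either clean control.

Evidence for this bias comes from one qualitative fly cell report, which supplies no typical c. Until yours is measured, report the control's neutrality as untested.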